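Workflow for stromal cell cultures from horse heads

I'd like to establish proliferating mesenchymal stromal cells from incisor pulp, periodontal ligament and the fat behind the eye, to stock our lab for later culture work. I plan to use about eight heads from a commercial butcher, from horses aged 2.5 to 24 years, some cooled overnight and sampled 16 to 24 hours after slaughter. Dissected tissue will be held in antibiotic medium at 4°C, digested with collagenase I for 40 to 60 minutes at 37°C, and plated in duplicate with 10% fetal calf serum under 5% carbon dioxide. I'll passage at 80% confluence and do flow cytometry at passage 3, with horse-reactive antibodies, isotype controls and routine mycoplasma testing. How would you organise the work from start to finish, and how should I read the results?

Let's first ask what separates an overnight head from a fresh one. It has gone longer without oxygen, but stromal cells tolerate that well, especially when cooled. Delay would have to kill nearly all the colony-forming cells to defeat us, because we expand the survivors. Lower yield or slower outgrowth is much likelier.

Does handling cancel when we compare tissues from one head? Only partly, because oral samples carry more microbes, and pulp shrinks with age. Those differences could cost us individual cultures, so early yield won't measure intrinsic growth capacity.

Similarly, isotype controls match background binding but not epitope loss during detachment. That could erase a sensitive marker, so we'd detach gently and check unexpected negatives against positive equine cells.

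We can go ahead and expect proliferating cultures from all three tissues, including overnight heads. We'd record age and delay, chill promptly, and take the fat first with clean instruments. Then we'd disinfect and extract the incisors, scrape ligament from the middle of the root, and open the teeth for pulp. After mincing, digestion and washing, we'd plate each donor and tissue separately, change medium every two to three days, and look for spindle-shaped colonies within roughly one to two weeks. We'd passage at 80%, record doublings and freeze early stocks. At passage 3, sustained growth with CD29, CD44 and CD90, little CD45 or MHC II, and negative mycoplasma tests supports a usable stromal stock. CD73 and CD105 vary in horses, and claiming multipotency would require differentiation assays.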